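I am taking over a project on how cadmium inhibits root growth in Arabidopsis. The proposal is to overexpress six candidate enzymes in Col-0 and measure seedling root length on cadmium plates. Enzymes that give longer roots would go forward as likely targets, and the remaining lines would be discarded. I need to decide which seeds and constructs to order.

The discarding step worries me, because it lets one accession decide everything. In yeast, that logic loses a real copper target. Surplus ferredoxin does nothing detectable for W303, though reduced ferredoxin function sensitizes it. The same surplus protects BY4741, and this depends on a Hap1 defect that perhaps makes mitochondrial damage more conspicuous.

Whether plants under cadmium behave similarly is more than I can infer from yeast, but a second accession is a reasonable precaution. I would avoid an antioxidant mutant as the host, since such defects can cancel or invert the yeast rescue.

For each accession, I need a cadmium dose that moderately shortens roots, then overexpressors and empty-vector lines grown side by side with untreated controls. I also need weak alleles or partial knockdowns in Col-0, tested where wild-type roots are barely affected. Promising enzymes will get a direct damage assay, because protection can come from elsewhere in a pathway.

I will order Col-0, a second accession and the knockdown constructs, and hold on to all six candidates meanwhile.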